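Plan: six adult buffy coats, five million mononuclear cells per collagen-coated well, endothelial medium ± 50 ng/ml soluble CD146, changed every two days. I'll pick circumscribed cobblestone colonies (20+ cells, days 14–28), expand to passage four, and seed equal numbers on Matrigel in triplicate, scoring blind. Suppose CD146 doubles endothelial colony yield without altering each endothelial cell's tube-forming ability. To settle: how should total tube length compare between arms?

Let's follow one colony-forming cell. It settles on collagen among millions of leukocytes, and over two to four weeks grows into a cobblestone patch. With CD146, twice as many such patches appear. We then pick them, and the descendants go through repeated detachment, replating and division. By passage four they should still be endothelial and able to form networks.

Could leukocytes travel with them and distort our count? Lymphocytes mostly leave with the medium changes. Monocyte-derived cells attach, but they divide little and resist trypsin, while the endothelial cells expand by roughly a thousandfold or more. To shift tube length appreciably, contaminants would need to remain a substantial and unequal share of the two arms. That is unlikely after picking and four passages, and CD31/CD45 staining would readily confirm it.

Now our cell lands on Matrigel. It has the same number of neighbours in either arm and, by our assumption, the same ability to elongate and connect. Counting out equal numbers has removed the advantage in colony yield.

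So we expect about the same total tube length in both arms, compared within donors. CD146's benefit appears in colonies per million mononuclear cells plated, and equal tube lengths are fully consistent with it.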